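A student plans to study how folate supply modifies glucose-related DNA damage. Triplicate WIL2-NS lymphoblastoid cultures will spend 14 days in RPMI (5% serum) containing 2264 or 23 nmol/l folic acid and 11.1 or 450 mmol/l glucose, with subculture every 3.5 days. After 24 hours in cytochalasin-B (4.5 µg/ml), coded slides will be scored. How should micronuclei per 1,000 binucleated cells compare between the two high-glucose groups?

Let's follow a micronucleus from its origin to the slide. We start with folate shortage, which puts uracil into DNA and promotes breaks and chromosome loss. That damage becomes a scorable micronucleus only if the cell survives, enters mitosis and leaves a fragment or chromosome behind. Ordinarily, then, we would expect more at 23 than at 2264 nmol/l.

But first our cells must live in the medium. Going from 11.1 to 450 mmol/l glucose adds about 440 mOsm/kg, taking us from roughly 290 to over 700. Could they adapt? They might tolerate an extra 100 or so, but this is about two and a half times normal osmolality. Glucose uptake is unlikely to rescue them, and they consume too little to lower the concentration appreciably. We should expect shrinkage, arrest and extensive death at both folate levels. The defective p53 of WIL2-NS may delay apoptosis, but it won't remove the osmotic burden.

Next we subculture. Each medium change renews the stress, and each split discards cells that are not being replaced. Damaged DNA ends up in debris or in arrested cells, neither of which enters our count. Arrested cells also use up their stored folate slowly, weakening the intended contrast.

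Finally, cytochalasin-B gives us binucleated cells only where nuclei divide during those 24 hours. Our denominator therefore all but vanishes, and any rare survivors are a selected population among apoptotic fragments that can resemble micronuclei.

So we most likely get no comparison, because neither high-glucose group will provide enough binucleated cells to score. We should check whether 45 mmol/l was intended, then pilot roughly 20 to 50 mmol/l with osmotically matched mannitol controls, measuring viability and nuclear division index. At a tolerated dose, we would expect more micronuclei in the low-folate group.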